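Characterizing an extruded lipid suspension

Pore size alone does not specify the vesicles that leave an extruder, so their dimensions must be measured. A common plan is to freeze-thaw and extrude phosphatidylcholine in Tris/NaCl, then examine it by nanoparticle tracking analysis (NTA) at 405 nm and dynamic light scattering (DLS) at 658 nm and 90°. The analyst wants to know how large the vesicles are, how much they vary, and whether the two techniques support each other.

NTA films diffusing vesicles individually and builds a distribution by number. DLS follows the fluctuating light from many vesicles at once, each contributing according to its brightness.

This difference invites conversion of the NTA distribution to intensity weighting with a thin-shell scattering model. For extruded phosphatidylcholine vesicles under these conditions, conversion brings the means little closer and usually drives the widths apart. The converted relative variance (RV) is typically about 40% lower than the DLS polydispersity index (PDI), enough to let a polydisperse sample pass the conventional 0.1 cutoff for monodispersity. The effect is clearest after freeze-thawing. A likely reason is that the weighting acts as a window, suppressing both ends of the distribution.

Retaining number weighting roughly halves the average difference between RV and PDI, and is the most important choice in the following procedure.

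1. Acquire three DLS runs of 1 min each. Fit them by cumulants to obtain diameter and PDI.
2. Acquire three NTA videos of 30 s each.
3. Reject short tracks, which broaden the distribution, and calculate the mean squared displacement (MSD) of each remaining track.
4. Estimate the size distribution by iterative maximum likelihood, beginning with equal fractions in all bins. In each round, share every track among the bins in proportion to the current fraction times the likelihood of that track's MSD at that size. Average the shares to obtain new fractions. This matches PDI better than sizing tracks directly, and about as well as a lognormal fit without imposing a shape.
5. Stop when chi-squared between the observed and predicted MSD histograms changes by less than 1%.
6. From fractions f and diameters d, calculate the mean m = Σfd and RV = Σf(d − m)²/m².

The outcome is an empirical cross-check rather than proof of the true width. Report the unconverted m against the DLS diameter and the unconverted RV against PDI.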